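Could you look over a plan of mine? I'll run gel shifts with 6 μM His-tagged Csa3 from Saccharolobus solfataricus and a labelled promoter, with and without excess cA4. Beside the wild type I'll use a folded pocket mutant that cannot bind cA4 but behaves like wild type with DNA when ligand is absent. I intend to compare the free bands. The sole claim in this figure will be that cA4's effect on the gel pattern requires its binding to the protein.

Your comparison is the right one for that claim. Trouble arises when extra free probe is presented as promoter release. Micromolar Csa3 precipitates with DNA, and cA4 both prevents this and increases free probe while the faint complex persists. A pocket mutant cannot separate release from solubilization, because both would require ligand binding.

You are asking only whether the effect requires binding, and that is exactly what the mutant tests. The answer is the same whether the extra probe comes from precipitate or from soluble complex, so you can use the free band as planned.

Make one probe mix and divide it among six reactions: DNA alone, wild type with DNA, and mutant with DNA, each with and without cA4. Use 6 μM of either protein, measured by the same method. Match the storage buffer across all tubes, and add ligand solvent to those without cA4.

Incubate everything for the same time at the same temperature. Mix and load each sample in the same way, and run all six on one native gel so that the proteins are compared under identical conditions.

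Scan below saturation, subtract background, and divide each free band by the total in the DNA-only lane. For each protein, subtract the free fraction without cA4 from the free fraction with it. The pair without protein will show any direct effect of cA4 on the probe signal. Repeat with independently prepared reactions so that you can judge the two changes against replicate error.

You don't need affinity measurements in cleared solution for this figure. If the mutant responds as well, look for a cause outside the pocket, starting with the salt and pH of the ligand stock. If only the wild type responds, write that the cA4-dependent increase in free probe requires cA4 binding to Csa3.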